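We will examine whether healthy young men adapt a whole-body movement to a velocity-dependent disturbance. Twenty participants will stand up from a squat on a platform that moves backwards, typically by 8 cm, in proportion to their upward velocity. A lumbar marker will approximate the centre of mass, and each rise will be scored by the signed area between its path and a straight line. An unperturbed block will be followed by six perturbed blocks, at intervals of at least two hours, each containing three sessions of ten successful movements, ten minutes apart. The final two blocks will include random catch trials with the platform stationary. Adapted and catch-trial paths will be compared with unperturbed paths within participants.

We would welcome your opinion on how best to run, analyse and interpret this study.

Smaller path errors with practice could reflect either prediction of the disturbance or simple stiffening of the legs and trunk. Your catch trials separate these, because stiffening should leave a nearly normal path when the platform stays still, whereas predictive compensation should produce a deviation opposite to the initial error.

The platform's 8 cm travel affects the marker coordinates, so record its position and express paths relative to the feet, using one definition of the straight line throughout. This does not compromise the key comparison, since the platform is stationary in both baseline and catch trials. Fatigue should be small with sets of ten and such long rests.

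Standardise squat depth, foot placement and rise time, use a slack safety harness, keep catch trials infrequent, and record failed attempts, which contain much of the early error. Analyse signed area across blocks with participant as a random effect, and plot the paths, since opposing deviations can cancel.

The design is sound. Declining error together with opposite catch-trial after-effects would demonstrate predictive adaptation.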